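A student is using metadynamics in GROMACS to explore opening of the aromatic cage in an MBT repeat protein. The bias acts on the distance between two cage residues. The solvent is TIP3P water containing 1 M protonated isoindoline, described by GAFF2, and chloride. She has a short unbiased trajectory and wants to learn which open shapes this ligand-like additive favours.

Question 1: Do the probe's charge and the bias ensure that the cage meets well-mixed probes?

Answer: They do not. Electrostatic repulsion is screened over roughly 3 Å, and the rings may stack, depleting free probe. Biasing a protein distance does nothing to separate them.

Question 2: What should she measure, and what should she change?

Answer: She should examine cluster sizes and the ring-centre pair distribution in the unbiased trajectory. Enduring stacks with a strong maximum at 0.35–0.6 nm justify adding an uncharged virtual site at each aromatic centre. Site pairs get Rmin = 12 Å and ε = 0.0001 kcal/mol, which in GROMACS means σ = 1.069 nm and ε = 0.0004184 kJ/mol. She should enter these under nonbond_params and leave the atom type's own Lennard-Jones parameters at zero, so that water and protein feel nothing.

Question 3: How does she judge the outcome?

Answer: The maximum should disappear and the distribution should tend to one before biasing starts. This check matters because the parameters have had little testing. Open shapes that need two probes in the cage may now be suppressed.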